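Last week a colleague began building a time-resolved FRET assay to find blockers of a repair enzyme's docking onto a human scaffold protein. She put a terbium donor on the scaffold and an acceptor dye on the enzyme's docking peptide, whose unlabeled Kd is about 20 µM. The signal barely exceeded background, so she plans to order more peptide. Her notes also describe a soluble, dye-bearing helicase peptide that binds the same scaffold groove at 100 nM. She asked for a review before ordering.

The helicase peptide occupies the same groove about two hundred times more tightly and already tolerates a dye. Make it the acceptor tracer. FRET displacement also needs a well-populated complex, and the weak enzyme peptide forms little. Adding more raises background and risks precipitation of the labeled material. Check solubility and affinity with the chosen acceptor, then use the helicase tracer near its Kd. Keep the enzyme peptide unlabeled, and require it to drive the signal toward background in a titration. Verify hits against the enzyme by pull-down.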